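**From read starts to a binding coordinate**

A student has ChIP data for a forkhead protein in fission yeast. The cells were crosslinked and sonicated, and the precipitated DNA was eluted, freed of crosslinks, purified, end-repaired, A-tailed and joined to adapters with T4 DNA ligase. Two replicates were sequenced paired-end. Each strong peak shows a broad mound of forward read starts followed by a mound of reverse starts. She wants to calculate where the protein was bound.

Let the crosslink lie at x. A fragment is recovered because it contains x, so it extends from x − a to x + b, where a and b are nonnegative distances to the sonication breaks.

The next step depends on whether reads begin at those breaks. With on-bead tagmentation they begin at Tn5 insertions, and either strand's ends can fall on either side of x. Here the adapters were ligated to the sonicated ends, so that problem does not arise and the standard calculation applies.

Forward reads start at x − a, and reverse reads start at x + b. If shearing is similar on both sides, a and b share a most common value, m. The strand modes are therefore F = x − m and R = x + m. Adding these gives

**x = (F + R)/2.**

Subtracting gives the separation d = R − F = 2m. She can equivalently estimate d at strong, isolated motifs, shift forward ends right and reverse ends left by d/2, smooth and take the summit.

She should proceed with her existing libraries, using summit-to-motif distances and replicate agreement to state the precision.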